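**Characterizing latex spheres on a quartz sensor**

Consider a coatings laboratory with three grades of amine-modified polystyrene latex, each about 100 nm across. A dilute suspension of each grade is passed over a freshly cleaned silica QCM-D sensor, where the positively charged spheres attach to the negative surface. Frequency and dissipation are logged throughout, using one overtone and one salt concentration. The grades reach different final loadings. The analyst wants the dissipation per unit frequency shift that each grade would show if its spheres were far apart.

Conventionally, one extends the acoustic ratio, ΔD/|Δf|, along a straight line to zero loading. This fails for spheres suspended on tethers, whose ratio varies as roughly |Δf|^−0.15 and reaches no measurable plateau. These latex spheres rest on the silica itself, so the convention applies.

Zero both signals before injection, plot the ratio against |Δf|, and fit the initial linear region above the noise. Stay below about 5% coverage, beyond which the frequency response becomes nonlinear. The intercept for each grade estimates the ratio for its isolated adsorbed spheres.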